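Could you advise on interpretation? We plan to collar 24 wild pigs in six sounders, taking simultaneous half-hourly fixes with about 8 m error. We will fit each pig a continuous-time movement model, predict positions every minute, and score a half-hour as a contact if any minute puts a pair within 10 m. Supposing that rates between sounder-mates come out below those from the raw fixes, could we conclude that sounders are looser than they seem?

The obvious worry is comparing minutes with half-hours, but your scoring already puts both rates in the same units.

I would look instead at how you estimate two paths one at a time and then measure the small gap between them. A smoothed curve can depart from its observations, and two curves fitted separately have no reason to depart in the same direction. When those departures are about as large as the cutoff for being close, things recorded together can be reconstructed apart.

Your 8 m error leaves room for just such shifts around a 10 m cutoff. This is probably why interpolation can lower rates between sounder-mates, who have many contacts to lose, even while it reveals meetings between near strangers. Accepting any close minute is less protection than it sounds, because successive predictions are strongly correlated, and a pair placed 13 m apart may stay that way throughout the window. You could end up describing a tight sounder as a loose one.

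So no, the drop would not support that conclusion. Interpolation can remove more contacts between companions than it adds. Compare raw and interpolated daily rates for every pair, and count the pairs gained, lost, increased and decreased, separately within and between sounders. Wherever the fixes show a contact, look up the predicted separation and how far each pig has been moved from its fix. Repeat at 5 and 15 m and with other model fits. Neither version is ground truth, so where observed contacts between sounder-mates disappear, report the raw rates beside the interpolated ones.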